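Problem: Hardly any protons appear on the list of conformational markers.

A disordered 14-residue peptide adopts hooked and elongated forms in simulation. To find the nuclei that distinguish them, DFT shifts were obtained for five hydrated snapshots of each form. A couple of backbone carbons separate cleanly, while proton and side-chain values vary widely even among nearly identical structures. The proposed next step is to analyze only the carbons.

A carbon-only list could discard good markers and mistake solvent noise for insensitivity. Each snapshot's waters perturb the shifts differently, especially at protons and side chains. Strip them out and repeat the calculation using only a continuum, tolerating low amide proton values because a common error cancels between forms.

Atom type is a poor guide, so look everywhere for mean differences exceeding 3.29 pooled standard deviations. Include a fast predictor such as PPM, which can match DFT's separation. Outcomes vary between laboratories, so check whether your proton values really tighten.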